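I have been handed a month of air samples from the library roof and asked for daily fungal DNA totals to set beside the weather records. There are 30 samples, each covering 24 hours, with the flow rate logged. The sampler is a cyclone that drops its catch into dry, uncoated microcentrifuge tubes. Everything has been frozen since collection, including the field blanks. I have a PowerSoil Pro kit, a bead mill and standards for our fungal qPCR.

Most people would start by washing the spores off the collecting surface and extracting the wash. Is there any reason for me not to?

That approach can go badly wrong with adhesive PCR film. An acetone or ethanol soak, dried down and extracted, may leave nothing that amplifies. The spores might stay stuck, the residue might be lost in transfer, or dissolved glue might spoil the purification. With film, I would put the piece itself in the bead tube, provided its adhesive withstood beating.

My catch, however, is loose in uncoated tubes. There is no glue to hold it or to dissolve, and I need no solvent or evaporation step. An ordinary buffer rinse is right, so I will go ahead.

1. I will spin each tube briefly before opening it, so that the dust stays inside.
2. I will add 400 µL of lysis buffer, vortex, and move the whole suspension to a bead tube. A second 400 µL rinse brings the total to 800 µL.
3. I will beat at 4.5 m/s for three 45-second cycles, 15 seconds apart, chill on ice, and repeat both the beating and the chilling.
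4. I will complete the kit and elute in 36 µL, treating field and reagent blanks identically.
5. I will run the extracts beside the standards and fit Cq = m × log10(copies) + b, checking efficiency as 10^(−1/m) − 1. Diluting a few extracts will show whether the roof dust inhibits the reaction.
6. I will calculate total copies as 10^((Cq − b)/m) × elution volume / template volume, then divide by the volume of air drawn that day.

If the blanks are clean and the dilutions behave, I can report copies per cubic metre and line them up with the weather.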